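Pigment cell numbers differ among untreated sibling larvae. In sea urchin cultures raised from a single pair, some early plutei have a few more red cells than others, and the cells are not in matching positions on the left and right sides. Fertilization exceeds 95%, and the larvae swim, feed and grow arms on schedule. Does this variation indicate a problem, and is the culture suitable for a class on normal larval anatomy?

No, this variation is normal, and the culture is well suited to your class. Fertilization above 95%, with normal swimming, feeding and arm growth, is good evidence of healthy larvae.

Pigment cells arise from the non-skeletogenic mesoderm, migrate individually and settle in the aboral ectoderm. Their general distribution is predictable, often with clusters at the arm tips and apex, but their exact numbers and positions are not fixed, and the two sides need not match. Siblings also differ genetically and slightly in stage.

For the class, mount larvae in seawater under a coverslip supported on clay feet, and wick away water until they are just held still. Bright field at 100 to 200 times shows the pigment cells, ciliary band, mouth and three-part gut, while crossed polarizers make the skeleton glow. Feeding a little algae half an hour beforehand makes the stomach easy to find. Replace slides every ten to fifteen minutes, since they warm up and dry out.

Until then, keep the culture at its usual temperature and about one or two larvae per millilitre, feeding and changing the water every two days. Students could each count pigment cells in a few larvae and pool their results to see the normal range for themselves.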